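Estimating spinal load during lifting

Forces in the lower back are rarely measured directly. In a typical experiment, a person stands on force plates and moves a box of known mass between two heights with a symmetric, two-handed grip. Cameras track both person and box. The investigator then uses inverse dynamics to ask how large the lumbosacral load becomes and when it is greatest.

It is convenient to assign each hand F = −(m/2)(a − g), where m and a are the box's mass and acceleration and g is the gravity vector. This works well in midair. During the first and last quarters of handling, however, a surface may share the weight. Calculated peaks there tend to lie too near pickup or placement and to run high, by up to about a quarter.

When peaks matter, measure hand loads with six-axis handle sensors, transform them into laboratory coordinates and apply them in place of the box's mass. Otherwise, define handling from the box's vertical motion, divide it into quarters and treat the early and late peaks as separate, provisional estimates.

Then examine the vertical pelvis residual, the fictitious force needed to balance the model. Its peak and root-mean-square should each remain below 5% of the matching measure of net external force. The peak is more revealing, since whole-phase summaries can bury short errors. Mid-phase loads, though more dependable, do not represent the task maximum.

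Laboratories have not found this bias consistently, so verify it with instrumented trials, particularly before applying injury limits.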